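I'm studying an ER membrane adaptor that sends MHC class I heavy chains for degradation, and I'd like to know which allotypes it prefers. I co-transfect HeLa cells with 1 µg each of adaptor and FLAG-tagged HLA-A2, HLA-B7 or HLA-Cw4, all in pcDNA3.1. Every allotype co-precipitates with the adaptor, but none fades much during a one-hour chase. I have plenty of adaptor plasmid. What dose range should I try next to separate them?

Hold off on the adaptor series and lower heavy-chain synthesis first. The CMV promoter in pcDNA3.1 can supply enough substrate that it stays largely stable even when bound. The likely bottleneck is the endogenous machinery that ubiquitinates heavy chains and pulls them from the membrane, and more adaptor will not expand it.

First, reclone the three allotypes behind the weaker SFFV U3 promoter and check their expression. Your adaptor plasmid needs no change.

Second, try 50, 100, 250 and 500 ng of each heavy-chain plasmid per well in six-well plates, topping up to equal DNA. Choose the smallest amount that quantifies reproducibly.

Third, run your adaptor series at that substrate level. Be wary of the top doses, since a high adaptor-to-substrate ratio can eliminate normally resistant allotypes and erase the preference you want to see.

Fourth, put an unrelated FLAG-tagged protein in the same SFFV vector and calculate:

Fraction remaining = (HLA with adaptor / HLA alone) / (control with adaptor / control alone).

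Fifth, repeat this measurement at several heavy-chain levels. A fraction that shrinks with less substrate means the higher level was hiding degradation. Compare allotypes where it stops shrinking, and call one resistant only if a known sensitive substrate disappears alongside it.

Sixth, redo the chase under the final conditions. Flow cytometry is no substitute, because surface HLA can persist while new chains are being lost.

Save the pcDNA3.1 heavy chains for interaction experiments, where stalled complexes are easier to recover, but do not read co-precipitation as turnover.

These amounts are suggestions. The promoter effect has only qualitative support from a single effector and substrate family, and overload is an inferred explanation. The fifth step tests whether it applies to your adaptor, and if your old constructs pass that test, you can keep them.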